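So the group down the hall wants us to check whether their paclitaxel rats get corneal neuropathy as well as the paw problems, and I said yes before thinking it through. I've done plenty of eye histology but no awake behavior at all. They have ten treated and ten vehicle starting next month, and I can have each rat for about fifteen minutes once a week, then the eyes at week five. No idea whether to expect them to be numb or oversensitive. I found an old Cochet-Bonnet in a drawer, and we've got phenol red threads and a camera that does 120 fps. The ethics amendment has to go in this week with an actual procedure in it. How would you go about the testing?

I'd measure weekly Cochet-Bonnet blink thresholds and add a saline wiping test. Either numbness or hypersensitivity is plausible, and saline can reveal the latter if normal rats already blink at the gentlest filament setting. Replace the old nylon if kinked, check its force on an analytical balance, and practice beforehand.

For the amendment: "Rats will be habituated to towel restraint over three sessions, then tested awake by a blinded observer at baseline and weekly, for up to 15 minutes. The filament will touch the central cornea perpendicularly and be held just bent for about one second, starting at 60 mm and shortening in 5 mm steps until two of three touches, 15 seconds apart, evoke blinks during contact. Tears will then be measured by phenol red thread for 15 seconds. Finally, one eye will receive 20 microliters of 2 M NaCl, with wipes counted for 30 seconds before rinsing with isotonic saline. Persistent squinting, opacity or injury will stop testing and prompt veterinary review."

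Ask now for access before dosing, for habituation and baseline. Approach from the side, avoiding whiskers, and film at 120 fps to reject blinks that precede contact. If time is tight, test the same single eye throughout.

Keep a separate tally of blinks that start just after the filament lifts. Rats with early tear deficiency can blink less during pressure but often on release, so pooling the two can make a reduced response look like hypersensitivity. This may not apply to paclitaxel, so check your videos.

At week five, stain whole mounts for beta III tubulin, since nerve loss can occur without behavioral change.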